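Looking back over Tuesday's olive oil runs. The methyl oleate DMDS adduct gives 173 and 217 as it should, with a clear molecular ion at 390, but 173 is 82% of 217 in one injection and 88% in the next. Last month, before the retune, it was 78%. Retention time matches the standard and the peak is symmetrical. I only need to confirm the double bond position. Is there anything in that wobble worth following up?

No, there is nothing to follow up. A shift from 82% to 88% is ordinary variation between injections, and 78% before a retune is equally unremarkable.

The position comes from the fragment masses, whatever their exact ratio. The 217 ion carries the ester end, 173 carries the methyl end, and together they account for the molecular ion at 390. With the matching retention time, that confirms the double bond between C9 and C10, and you can report it from Tuesday's runs.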